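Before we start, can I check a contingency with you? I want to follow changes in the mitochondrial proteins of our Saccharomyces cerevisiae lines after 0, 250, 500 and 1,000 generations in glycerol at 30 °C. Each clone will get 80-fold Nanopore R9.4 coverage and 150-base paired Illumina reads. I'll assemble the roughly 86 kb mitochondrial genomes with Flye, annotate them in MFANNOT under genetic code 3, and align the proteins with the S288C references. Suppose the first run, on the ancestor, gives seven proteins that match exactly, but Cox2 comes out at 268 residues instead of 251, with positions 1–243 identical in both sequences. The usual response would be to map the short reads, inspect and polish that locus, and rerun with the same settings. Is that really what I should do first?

An exact match through residue 243 followed by a different, longer tail looks like a frameshift near the end of the gene, with translation missing the normal stop and reaching a later one. Simple loss of the stop codon would have preserved all 251 residues.

Polishing would be wasted if the annotation settings were responsible, so consider those first. Code 3 can mislead in other yeasts, but it describes S. cerevisiae mitochondria, and your seven exact matches support it. A wrong table should cause scattered substitutions or premature stops across several proteins. MFANNOT can also misplace intron boundaries, but in this species the introns of protein genes lie in COX1 and COB, while COX2 is uninterrupted. A break where Flye linearised the circle is conceivable, though it would more naturally truncate or split the gene.

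Could the difference be real? It cannot reflect your glycerol selection, because this is the ancestor, but the ancestor need not match S288C, and respiratory growth would not exclude an altered tail. That possibility calls for the same read mapping, so it doesn't change your first step.

That leaves consensus error as the leading explanation. R9.4 reads systematically miscall homopolymer lengths, this very AT-rich genome is full of such runs, and 80-fold coverage does not average away a systematic error. Illumina coverage can sag in the extremely AT-rich spacers, but the suspected indel is in coding sequence, where 150-base pairs can anchor in unique COX2 sequence. They should distinguish an assembly error from a real allele directly.

So yes, map the short reads, inspect the region around codons 243 and 244, polish, and rerun with the same settings. I am very confident that this is the right first move, and I think it will probably restore the 251-residue protein.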